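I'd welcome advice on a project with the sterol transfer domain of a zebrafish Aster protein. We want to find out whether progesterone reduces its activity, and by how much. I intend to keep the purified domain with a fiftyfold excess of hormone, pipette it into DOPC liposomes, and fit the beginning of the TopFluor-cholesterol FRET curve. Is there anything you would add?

I would add a check on mixing order. Human Aster domains premixed with certain steroids, including dehydroepiandrosterone, show a dose-dependent delay before transfer quickens, so early fits overestimate lasting inhibition. Your protein and hormone fall outside those known cases but could behave similarly.

Choose two or three progesterone concentrations. Run each your way, and also with hormone and liposomes incubated for two minutes before protein, the order that nearly removes the delay for the human domains. Match solvent across samples, vehicle controls and protein-free blanks.

Sample every ten seconds for a minimum of ten minutes, continuing through any stall or acceleration. Scale to the pre-protein signal and study the complete curves. Undelayed ones give inhibition as 1 − v(progesterone)/v(vehicle), from blank-subtracted initial slopes. Delayed ones need two numbers: the steepest slope and the time its tangent meets the baseline.

If both orders show delays, check vehicle behavior, mixing and solubility before trying longer with the liposomes. Keep your original protocol only if its curves start without a delay.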